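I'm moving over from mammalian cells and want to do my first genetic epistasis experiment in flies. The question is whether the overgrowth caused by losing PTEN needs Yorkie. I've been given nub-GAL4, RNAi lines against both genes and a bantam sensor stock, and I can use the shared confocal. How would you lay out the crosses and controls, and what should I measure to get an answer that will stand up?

I'd run a two-by-two design and ask whether Pten knockdown still enlarges the wing by the same proportion when Yorkie is depleted. A smaller double knockdown isn't enough, because yki RNAi shrinks wings by itself.

Cross nub-GAL4 virgins to males that give these four genotypes, each with two UAS transgenes so GAL4 dilution can't mimic suppression:

- The baseline has two neutral RNAi constructs, such as luciferase and mCherry.
- The overgrowth group has Pten RNAi plus neutral RNAi.
- The Yorkie control has yki RNAi plus neutral RNAi.
- The test group has both Pten and yki RNAi.

Check the insertion chromosomes first, since combining lines over balancers takes a few generations. Match controls to your RNAi library, and if these are VDRC KK lines, check for the 40D insertion, which causes Hippo-related artifacts.

Meanwhile, pilot the single knockdowns at 25°C. If yki RNAi leaves almost no wing, try 18 to 22°C or a weaker line, then use that condition throughout. Run three independent crosses per genotype, with about 50 larvae per vial because crowding affects size.

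Measure adult wing area blind in 20 females per cross, one wing each. Count hairs in a fixed intervein region too. Each cell makes one, so you can separate cell size from number, and Yorkie may matter only for number. Test the Pten by yki interaction on log area, with crosses as your replicates.

For Yorkie activity, put transcriptional reporters such as ex-lacZ and fj-lacZ into separate driver stocks and image late third instar discs at fixed settings, comparing pouch with notum. Your yki RNAi group checks that they can show a decrease. Don't rely on the bantam sensor (less GFP means more bantam) or DIAP1 staining here. Losing Pten can raise TOR activity, which lowers both bantam and DIAP1, apparently independently of Yorkie. If the sensor brightens while the reporters hold steady, report only that bantam activity fell.

If the proportional overgrowth shrinks or disappears, Yorkie is required for it, although that alone doesn't place it downstream. If it persists, verify Yorkie knockdown before claiming independence. Either way, check that phospho-Akt stays high in the double, stain for cleaved Dcp-1 to see whether cell death explains suppression, and repeat with independent RNAi lines.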